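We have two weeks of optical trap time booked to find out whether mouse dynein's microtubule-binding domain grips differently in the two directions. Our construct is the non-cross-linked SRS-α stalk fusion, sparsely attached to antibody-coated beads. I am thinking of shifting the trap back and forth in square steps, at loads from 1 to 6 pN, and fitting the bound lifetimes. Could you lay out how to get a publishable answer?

Give part of your booking to slow ramps on the same preparation. Your construct releases faster forward under trap jumps, yet has no detectable asymmetry under ramps. Jumps yield higher forward rates while backward rates match, so your present plan could lead you to credit the protein with a result that depends on the assay.

1. Establish microtubule polarity and collect your jumps in both directions. Sample the lowest loads generously, because ramps break this bond at around 1 pN.
2. For ramps, hold the trap still and sweep the stage both ways along the microtubule. Follow the entire procedure before adjusting any part of it.
3. Set a nominal loading rate of 5.6 pN/s. Use about 0.025 pN/nm at 225 nm/s for a weak binder like yours. Strong binders need settings nearer 0.06 pN/nm at 90 nm/s.
4. Discard attachments that do not start at zero force.
5. Record each rupture force, and fit a line to the preceding 200 ms to obtain the actual loading rate r(F).
6. For each direction, estimate the rupture-force probability density p(F) and the fraction S(F) surviving to force F. Above 0.5 pN, calculate k(F) = r(F)p(F)/S(F).
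7. Overlay jump and ramp rates for each direction wherever both have enough events. Poor overlap leaves the question open, so fill that gap before interpreting the curves.
8. If they disagree, try changing only the jump's rise time at one plateau force, making sure few bonds break on the way up. The loading spike is one possible cause, and different sampling of an unchanged bond is another. Rates that move toward ramp values with slower rises support loading history, whereas steady rates point to other differences between the assays.

Where the protocols agree, use jumps within that force range. Where they disagree, publish both and describe the asymmetry as protocol dependent.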